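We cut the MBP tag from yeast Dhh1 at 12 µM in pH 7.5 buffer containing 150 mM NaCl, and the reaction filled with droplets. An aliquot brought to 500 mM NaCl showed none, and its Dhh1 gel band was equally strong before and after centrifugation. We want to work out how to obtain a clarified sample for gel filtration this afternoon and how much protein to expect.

The usual approach is to raise the salt, dilute slightly and spin. Its flaw is that any droplets surviving the salt leave with the pellet.

To see how much that matters, write total protein as T = S + D, where S is dissolved and D is condensed. Spinning removes D, so the recovered fraction is S/T. Band intensity tracks protein amount, which gives:

Soluble fraction = supernatant band ÷ band from an equal unspun volume.

Salt improves this ratio when it weakens the contacts holding droplets together. For yeast Edc3 and Pat1, which condense below 1 µM and resist salt and glycerol, D stays large. Such proteins call for an arginine screen, preferably within the first hour.

Here, however, the bands match at 500 mM NaCl. Thus S/T is about one and D is negligible, so ordinary salt treatment is right.

Bring the batch promptly to 500 mM NaCl, spin, and load the supernatant onto a column equilibrated at that salt concentration. Expect nearly all the Dhh1 to survive clarification.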